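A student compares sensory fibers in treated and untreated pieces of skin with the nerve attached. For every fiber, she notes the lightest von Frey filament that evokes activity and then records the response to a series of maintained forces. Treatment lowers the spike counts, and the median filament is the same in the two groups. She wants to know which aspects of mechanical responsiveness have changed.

**1. Has she shown that threshold is unaffected?**

No. Suppose her set jumps from 2 to 4 mN. True thresholds of 2.2 and 3.8 mN would both be entered as 4. Such rounding, together with variable hand application, favors finding no difference. Her spike counts may simply be the more sensitive measurement.

**2. What should she measure next?**

She needs the force at the first evoked spike as a feedback-controlled probe presses steadily harder on the most sensitive spot. A starting ramp is 0 to 100 mN in 10 seconds, with the final rate and tip shared by both groups. For a linear ramp from zero, threshold ≈ ramp rate × (spike latency − conduction delay). A latency of 0.85 seconds and a delay of 0.05 seconds would give 8 mN. Since only indirect evidence shows that ramps detect more, she should also try filaments on those fibers.

**3. When could she call the effect selectively suprathreshold?**

She could do so for a fiber class whose firing falls while the confidence interval for its ramp threshold difference excludes any meaningful shift.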